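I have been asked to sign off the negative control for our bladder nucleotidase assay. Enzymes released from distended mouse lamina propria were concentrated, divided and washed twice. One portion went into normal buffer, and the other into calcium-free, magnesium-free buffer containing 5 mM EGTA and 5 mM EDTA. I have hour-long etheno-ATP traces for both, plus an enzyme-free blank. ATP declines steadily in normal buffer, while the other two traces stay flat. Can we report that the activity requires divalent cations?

My first thought is whether chelation could be doing something other than switching the enzymes off. That concern arises when EGTA removes calcium while magnesium remains available. The released mixture can then hydrolyze ATP faster while ADP hydrolysis stops, so ADP piles up, and each step needs its own assay. Reports on that behavior are mixed, and anyone using such a buffer should check it with ATP and ADP separately.

Our control, however, has no added magnesium and contains EDTA, which binds residual magnesium as well as calcium. Nothing is left to sustain a magnesium-supported ATPase. A flat trace is what I should expect, and the ordinary reading holds. Both portions had the same washes, so handling does not explain the difference.

I will calculate ATP remaining as 100 × etheno-ATP / total etheno-purines at each time and plot the three curves together. This claim needs no additional reactions. I am signing off the control and reporting that ATP hydrolysis by this preparation requires divalent cations.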